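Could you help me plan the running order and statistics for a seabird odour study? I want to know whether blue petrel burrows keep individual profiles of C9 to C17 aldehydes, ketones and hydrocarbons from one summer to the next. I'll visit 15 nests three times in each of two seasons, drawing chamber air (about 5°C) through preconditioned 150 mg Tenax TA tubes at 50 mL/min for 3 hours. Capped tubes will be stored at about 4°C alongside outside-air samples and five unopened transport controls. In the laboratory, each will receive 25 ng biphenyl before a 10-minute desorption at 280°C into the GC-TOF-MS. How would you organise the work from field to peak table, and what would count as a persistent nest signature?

Each sample pulls 9 L through 150 mg of Tenax, or 60 L per gram, which raises the question of breakthrough. That volume would lose very light volatiles, but C9 and larger compounds have retention volumes of roughly a thousand litres per gram or more at room temperature, and higher still at 5°C. Tenax also takes up little water, so your targets will be comfortably retained and the sampling can stand.

Visit nests in random order at matched breeding stages each summer, recording occupancy and taking outside air on each visit. Run each season's tubes promptly after similar storage times, spreading each nest's replicates across randomised batches, with transport controls, outside air and a standard mixture interspersed. Deconvolve and align both seasons together, assign compounds by spectra and alkane retention indices, and normalise to biphenyl. Keep peaks clearly above the controls and outside air, using a rule fixed beforehand.

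Replace zeros, apply a centred log-ratio transformation and remove each season's mean. Then test whether between-year distances are smaller for the same nest than for different nests, permuting second-season nest labels with each nest's three visits kept together. Also match each second-season nest average to its nearest first-season profile, where chance gives about one correct match in 15. Mixed models can show which compounds are most repeatable.

A persistent signature means that nests resemble themselves across summers and are re-identified significantly more often than those permutations predict.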